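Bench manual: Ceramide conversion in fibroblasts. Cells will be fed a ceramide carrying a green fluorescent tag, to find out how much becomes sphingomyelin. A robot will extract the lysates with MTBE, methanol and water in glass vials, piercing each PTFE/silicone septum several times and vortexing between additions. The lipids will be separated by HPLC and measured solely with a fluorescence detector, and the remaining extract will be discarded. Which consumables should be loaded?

A hasty decision to replace these septa would sacrifice resealing without improving the measurement.

1. Check the detector. Repeatedly pierced silicone-backed septa, vortexed with MTBE, give intense polysiloxane peaks in LC-MS, where plain PTFE discs and a side-port needle are the remedy. This assay reads only green fluorescence, which polysiloxanes do not produce, however they enter the extract.

2. Include the usual extraction blank, to measure background fluorescence.

3. Load the PTFE/silicone septa and the usual needle, and extract as normal, since resealing helps retain solvent.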